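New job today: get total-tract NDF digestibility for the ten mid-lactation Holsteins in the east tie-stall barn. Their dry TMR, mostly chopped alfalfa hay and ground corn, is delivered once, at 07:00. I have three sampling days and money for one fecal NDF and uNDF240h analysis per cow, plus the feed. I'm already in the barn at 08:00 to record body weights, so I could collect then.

Eight o'clock is convenient, but it lands in the trough. Fecal uNDF240h usually runs lowest for the first four hours after feeding and crests around twelve, taking calculated digestibility with it. I could read a point or three low, however many cows I sampled.

I'll go at 15:00, eight hours after delivery, on all three days and pool equal dry weights per cow. My fallback is pairing 19:00 with the following 07:00. The timing guidance is only lightly tested, so if funds stretch, I'll compare a few cows with their own round-the-clock composites.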